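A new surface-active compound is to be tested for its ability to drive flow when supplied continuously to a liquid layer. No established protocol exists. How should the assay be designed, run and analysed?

I would feed the compound at the surface of a shallow layer and film floating tracers, looking for sustained outward Marangoni flow. Start with 3 mm of water or buffer in a clean, covered 90 mm glass dish at constant temperature. Fix a fine capillary at the centre, just touching the surface, and feed at 1 µL/min from a small gastight syringe.

Record a one-minute baseline, ten minutes of feeding and five minutes afterwards at about 30 fps, faster if tracers streak. Test five concentrations in tenfold steps, then vary the feed rate around the best one. Run at least three fresh dishes per condition in random order, with matched vehicle as the negative control and about 10 mM SDS as the positive. Minimise alcohol, which drives flow itself, and wash the tracers free of surfactant. Keep any acid, base or salt in the vehicle too, since concentrated feeds can drive circulation without surfactant, possibly through buoyancy. If the vehicle does, match feed and bath densities with a surface-inactive additive, which should weaken buoyant flow.

Use particle tracking or PIV to obtain radial speed profiles. Outward flow alone does not establish Marangoni driving, so compare speed at a fixed radius, flow extent and duration against vehicle, treating each dish as one replicate. Score any tracer clustering separately, as the compound may cause it without driving the circulation. Measuring the surface tension of each feed solution helps interpret the results.

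Flow that fades during feeding usually means compound is accumulating at the surface, so try a larger dish or an overflow. If tracers clear from the centre, switch to suspended beads imaged just below the surface.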